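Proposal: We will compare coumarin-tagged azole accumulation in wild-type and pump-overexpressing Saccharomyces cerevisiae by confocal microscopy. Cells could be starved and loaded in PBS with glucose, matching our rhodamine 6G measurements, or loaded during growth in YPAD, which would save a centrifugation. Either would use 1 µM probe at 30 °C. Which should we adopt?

Review: The first option assumes that loading conditions carry over between probes. Yet different molecules can require different cell states to accumulate, and an unsuitable state erases the contrast being sought. Here, two dark strains could suggest that the pump has no effect.

In Candida albicans, rhodamine's conditions fail for this azole: PBS gives no visible labelling, regardless of glucose, whereas rich medium distinguishes susceptible from high-efflux cells. Growth is probably the requirement. I favour YPAD, but this is only a suspicion for your yeast.

First test both strains for two hours in PBS, PBS with 2% glucose, and YPAD, and adopt a medium that labels the wild type and separates the pair. Add a time course, since the probe is itself a drug and long exposures can increase its uptake in C. albicans, probably by permeabilization. Make the comparison before any such acceleration.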